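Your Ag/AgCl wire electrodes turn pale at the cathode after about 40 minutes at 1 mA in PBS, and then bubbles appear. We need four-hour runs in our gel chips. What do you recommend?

Use much larger, more heavily chloridised electrodes. Your cathode is running out of AgCl, leaving pale silver that then makes hydrogen and alkali. It currently lasts for 2.4 C, whereas four hours at 1 mA needs 14.4 C, or about 21 mg of AgCl. I'd aim for at least twice that.

1. Cut two pieces of silver foil, about 0.25 mm thick, each with 10 cm² of immersed area counting both faces. Sand lightly, rinse with ethanol and water, and keep clips and solder above the liquid.

2. Chloridise each as the anode in 0.1 M HCl at 10 mA for an hour, against spare silver or platinum. This deposits up to 36 C of capacity as an even, dark coat. Turn the foil halfway through, rinse well and store away from light.

3. Put each electrode in 50 mL of PBS, which supplies ample chloride for the anode. Connect to the chip through bridges of 2% agar in PBS, about 10 cm long with a 3 mm bore, to keep silver away from the gel. Allow roughly 10 V extra per bridge.

4. Swap the electrodes between runs, since the anode gains the AgCl that the cathode loses. Rechloridise when pale patches appear.

5. Try five hours on a spare chip while logging voltage, then check the cathode bath's pH. A step of around a volt with rising pH means the coating is exhausted. A large climb suggests a failing bridge or an overly thick anode coating.

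If you only have wire, coil about 65 cm of 0.5 mm silver for the same area. If space is tight, use sintered Ag/AgCl electrodes after confirming their capacity. Platinum also works behind bridges, provided the baths are vented and strongly buffered. Reversing polarity every 15 minutes would stretch your existing wires, but only suits experiments where direction doesn't matter.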